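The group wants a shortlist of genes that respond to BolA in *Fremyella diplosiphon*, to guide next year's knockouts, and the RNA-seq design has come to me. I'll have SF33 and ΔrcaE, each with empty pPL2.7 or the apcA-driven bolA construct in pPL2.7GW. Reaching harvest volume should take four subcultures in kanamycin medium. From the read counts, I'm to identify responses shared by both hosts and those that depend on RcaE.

The shortlist depends on harvesting intact cells that overexpress BolA, and routine selection won't give me those. Empty-vector SF33 handles 50 µg/ml kanamycin, but this construct cuts its tolerance more than tenfold. The ΔrcaE overexpressor can grow on roughly 20 µg/ml and only lyse a few subcultures later. I could lose the cultures, or sequence dying cells and choose knockouts from their stress response.

Here is my order of work.

1. I'll start the SF33 overexpressor at 3.5 µg/ml, its maximum, and the ΔrcaE overexpressor at 6 µg/ml. Both grow and overexpress at those doses.
2. I'll give each empty-vector control its partner's dose, so antibiotic exposure matches within each host.
3. I'll inoculate both untransformed hosts at their respective doses. Selection this light isn't guaranteed to exclude plasmid-free cells, so if either grows, I'll monitor plasmid retention in that background.
4. At all four subcultures and at harvest, I'll pellet an aliquot. Blue or pink supernatant indicates lysis and rules that flask out.
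5. I'll save cells from the harvest for a BolA immunoblot against the controls, and read it before paying for libraries.
6. I'll compare counts within each host first, then compare the responses, noting that the hosts received different doses.

Why do the cells die? Possibly heavier selection keeps plasmid copy number high enough for BolA to become lethal. It's also possible that the insert, the Gateway backbone or BolA compromises resistance and the drug does the killing. Neither explanation is established, and neither my blot nor recovery at a low dose will decide between them. I therefore won't describe BolA as toxic in the write-up. The culture plan is the same under both explanations, so I'll begin at 3.5 and 6 µg/ml and book sequencing once the cultures pass their checks.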